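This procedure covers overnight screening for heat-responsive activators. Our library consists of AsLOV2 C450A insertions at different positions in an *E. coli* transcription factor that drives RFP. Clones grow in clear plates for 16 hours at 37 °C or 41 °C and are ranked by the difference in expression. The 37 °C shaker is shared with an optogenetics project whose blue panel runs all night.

Keep every screening plate dark throughout growth, even though the library carries C450A.

1. Use an opaque cover that allows air exchange, or move to an unlit shaker. About 6 W/m² of blue light for 16 hours can switch C450A hybrids off despite shaking. A good clone could then look inactive at both temperatures and be discarded.
2. Include insert-free and activator-free strains, which reveal nonspecific effects and background respectively.
3. Leave one duplicate plate illuminated at 37 °C. Expect responsive clones to dim under comparable light, but check, because few architectures have been characterized and the minimum dose is unknown.
4. Measure the temperature of the medium, since lamp heating can also turn hybrids off.
5. Read plates promptly in normal room light. Such brief exposure should have little effect.
6. Divide RFP by density, then rank clones by the ratio of the dark 37 °C value to the dark 41 °C value. Using an illuminated numerator could hide thermal switching.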